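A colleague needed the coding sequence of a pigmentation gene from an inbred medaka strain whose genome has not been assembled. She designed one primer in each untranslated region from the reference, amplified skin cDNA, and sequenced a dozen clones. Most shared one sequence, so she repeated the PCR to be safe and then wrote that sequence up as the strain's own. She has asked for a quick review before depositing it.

The deposit should wait, since the repeat used the same primer and would reproduce its bias. Inbreeding does not remove duplicated first exons, and transcripts from such copies can amplify very unequally when their 5′ untranslated regions differ. Another primer might give her a different majority. Every strain should get two non-overlapping forward primers from the outset, one beside the start codon and one farther upstream, each run separately with the same reverse primer. She should tally each reaction's clones, trace any disagreement by sequencing the locus and its upstream DNA, and deposit every confirmed form.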